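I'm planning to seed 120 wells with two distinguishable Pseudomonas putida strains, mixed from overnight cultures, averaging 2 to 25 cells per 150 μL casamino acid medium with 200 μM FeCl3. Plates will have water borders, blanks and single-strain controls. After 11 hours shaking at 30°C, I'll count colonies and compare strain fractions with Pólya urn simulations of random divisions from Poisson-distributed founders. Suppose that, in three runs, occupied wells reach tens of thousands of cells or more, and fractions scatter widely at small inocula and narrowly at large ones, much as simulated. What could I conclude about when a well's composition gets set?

The useful feature of an urn process is that each division matters less as the population grows. One division among two cells can move a fraction from a half to two thirds, whereas one among a thousand barely registers. For an evenly mixed well, all the drift still to come has a standard deviation of about five percentage points at 100 cells and 1.6 at 1,000.

Unseen death could add drift, but it would have to approach the division rate to change that picture substantially. That is unlikely in iron-replete medium where a few cells become tens of thousands within 11 hours. Modest death would also have its greatest effect while numbers were small. Strong late fluctuations would broaden the large-inoculum wells too, which you don't see in this scenario.

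A finer question is how much scatter comes from loading and how much from division, since both shrink with increasing inoculum. The ideal urn roughly doubles the loading variance at your larger inocula, while more regular cell cycles add less and variable lag times add more. Comparing against a founders-only simulation would help separate these contributions, but all of them act early.

You could reasonably conclude that composition is largely set while the population is tiny, by the founder draw and the first few rounds of division, and is then preserved through expansion. In the model, it is nearly settled by a few hundred cells, with mixed wells staying mixed. That timing is inferred from endpoints, so it doesn't identify an exact hour.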